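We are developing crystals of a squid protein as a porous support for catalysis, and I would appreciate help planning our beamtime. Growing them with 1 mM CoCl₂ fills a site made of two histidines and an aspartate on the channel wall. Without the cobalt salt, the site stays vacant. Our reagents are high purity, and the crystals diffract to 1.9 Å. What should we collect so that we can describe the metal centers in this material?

The usual plan is to confirm a jump at cobalt's edge, but a mixed site passes that test too. Stray zinc could dominate despite pure reagents and the need for CoCl₂.

List candidates with an emission spectrum at 12 keV. On one crystal, collect low-dose anomalous data just below and above the edges of cobalt (about 7.71 keV), zinc (about 9.66 keV) and every other metal detected. Compare site peaks after normalizing them to ordered sulfurs. Jumps at several edges mean a mixture. Claim cobalt alone only if adequate data show no other jump.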